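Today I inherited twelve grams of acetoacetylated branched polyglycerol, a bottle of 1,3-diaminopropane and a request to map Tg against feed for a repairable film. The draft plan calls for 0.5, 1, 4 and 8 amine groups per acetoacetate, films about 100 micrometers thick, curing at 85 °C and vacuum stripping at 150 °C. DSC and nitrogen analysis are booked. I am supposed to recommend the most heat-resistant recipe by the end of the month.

The gap between 1 and 4 worries me. That spacing assumes a plateau, which requires singly attached diamines to become crosslinks during stripping. My spacer has three atoms, so a free end attacking its own enamine closes a ring of 3 + 3 = 6. The resulting aminal would use up a site without linking chains, and I cannot count on thin films or vacuum to undo it. I should expect Tg to peak and then drop.

My most useful change is to add feeds of 1.2, 1.4, 1.7, 2.0 and 2.5. I will keep 4 and 8 to see any decline, and run a long ether diamine alongside, which should level off.

I will collect infrared spectra on both sides of the stripping step. Cure should replace 1739 and 1714 cm⁻¹ with about 1649 and 1597 cm⁻¹. A returning ester band at 1739 plus one near 1238 would suggest aminal, whereas leftover acetoacetate would also bring the ketone band.

From DSC I need the width of each transition as well as its midpoint, since these can be very broad.

Nitrogen may come out near one per acetoacetate even in a poorly linked film. I will judge crosslinking by swelling instead.

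Repair needs bond exchange, so I will request fast scanning calorimetry, cooling at 0.005–0.1 K/s and heating at 50–1000 K/s. I am looking for a second endotherm above Tg, which a large excess may eliminate. For each event, plotting ln(β/T²) against 1/T, with heating rate β and T in kelvin, gives a slope of −Ea/R. Exchange should have much the lower activation energy.

My provisional recommendation is 1.0–1.2. The ring mechanism rests on indirect evidence and that range is approximate, so my own Tg curve and swelling measurements will decide.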